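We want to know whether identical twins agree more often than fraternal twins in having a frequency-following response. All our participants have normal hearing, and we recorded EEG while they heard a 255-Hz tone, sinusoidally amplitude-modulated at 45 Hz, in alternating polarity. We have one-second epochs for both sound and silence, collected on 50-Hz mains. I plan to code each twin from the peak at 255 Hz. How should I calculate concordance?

Fix the coding first. Your tone also contains sidebands at 210 and 300 Hz, and a healthy listener may respond detectably at a sideband alone. If one twin passes at 255 Hz and the other only at 210 Hz, your plan calls them discordant although both respond.

Discard 300 Hz as a mains harmonic. For every twin, subtract the two polarity averages and transform the unpadded one-second waveform. Divide the power at 210 and at 255 Hz by the mean of 20 bins around each, omitting mains harmonics and other response frequencies. Code a response if either ratio tops 4.05, the F(2, 40) cutoff at 0.025. Check the rule on equally many silent epochs, and check leakage with the earphone tube clamped.

Then calculate pairwise concordance for each twin type as C/(C + D), where C counts pairs with two detections and D counts pairs with one. Sideband-only cases seem uncommon, but evidence is sparse, so see how many pairs depend on them. Review noise and trial counts in discordant pairs, since non-detection may reflect recording quality.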